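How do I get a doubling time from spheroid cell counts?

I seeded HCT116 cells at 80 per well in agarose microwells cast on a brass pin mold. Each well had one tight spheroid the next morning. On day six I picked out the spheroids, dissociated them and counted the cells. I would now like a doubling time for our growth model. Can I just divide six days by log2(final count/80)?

Only if all 80 cells joined the spheroid. Pulling out a mold can roughen agarose enough to snag cells mechanically, although they cannot adhere to it, and polishing or coating the pins helps little. A tenth to a half may stay on the walls, most of them for days. Losing half would hide one entire doubling and make growth look too slow.

Repeat the seeding, ideally in the same casting batch. Count about ten test dispenses from a stirred suspension. At your chosen time zero, image several wells from rim to bottom and count the cells outside each aggregate. Then calculate:

N0 = cells delivered − cells outside the aggregate

Doubling time = time since zero / log2(final count/N0)

Confirm N0 by counting nuclei in a few aggregates before much division occurs.

The loss range rests on thin evidence, so don't use it to correct your data. Until you have verified that the walls are clear or measured N0, 80 is an upper bound on the starting count, and your doubling time is an upper bound too.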